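Seeing the nuclease MAD7 edit poorly in the yeast Komagataella phaffii, a hasty reader would blame the enzyme. Yet replacing its standard nuclear localisation signal, which serves Cas9 well, with one from the yeast's Set7 protein usually helps greatly. Better nuclear delivery is a possible, untested explanation.

What carries over is that a targeting method proven on one cargo may let another down, and an activity assay alone won't say why.

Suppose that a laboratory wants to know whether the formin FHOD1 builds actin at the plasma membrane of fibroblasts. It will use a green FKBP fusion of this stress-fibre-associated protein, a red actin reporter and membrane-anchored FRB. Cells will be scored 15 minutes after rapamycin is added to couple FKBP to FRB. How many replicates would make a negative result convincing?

This plan also borrows a targeting method and scores only the downstream effect. If the cargo stays behind, every replicate understates its ability. FHOD1 corresponds to MAD7, and the FKBP tag to the borrowed signal. Changing tags is unlikely to help here, however, because the suspected obstacle is attachment to actin. Another formin, DAAM1, hardly relocates with rapamycin alone, apparently for that reason. Whether FHOD1 does likewise needs checking before any replicates are counted.

Run a pilot with free FKBP in a third colour. If both proteins move, proceed. If only free FKBP moves, try the DAAM1 conditions, retuning as necessary. Give 1 µM rapamycin with 500 nM latrunculin A, which depolymerizes actin, for about 15–20 minutes. Once actin foci appear and the fusion reaches the edge, wash with warm rapamycin-containing medium and image regrowth at once. Compare with cells pulsed and washed without rapamycin, and base the replicate number on the variation between runs with confirmed recruitment.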